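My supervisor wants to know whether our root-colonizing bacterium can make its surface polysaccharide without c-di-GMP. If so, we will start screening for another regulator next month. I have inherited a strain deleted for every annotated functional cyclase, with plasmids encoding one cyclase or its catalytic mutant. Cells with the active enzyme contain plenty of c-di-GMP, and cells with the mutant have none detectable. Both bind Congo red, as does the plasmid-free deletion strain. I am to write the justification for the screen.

The screen assumes that the deletion strain lacks c-di-GMP, yet our only nondetect comes from cells making a dead cyclase. That protein can wipe out the measurable pool of a strain that otherwise sits near wild type, and it can affect phenotypes in its own right. Our plasmid-free cells could be staining with an ordinary supply of messenger. Support for this comes from one strain and results elsewhere are mixed, so I will test ours.

1. I will measure c-di-GMP and staining in wild type with empty vector and in the deletion strain with empty vector, active enzyme or mutant. Inducer, antibiotics and growth phase must match.

2. The empty-vector deletion strain sets the baseline, and this matters most. Subtracting it from the active value gives the net effect of expression, and subtracting it from the mutant value gives the dead protein's effect. Active minus mutant only tests dependence on catalysis.

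3. I will treat nondetects as upper bounds. With a measurable baseline B and detection limit L, an undetectable mutant means a reduction of at least B/L-fold, which could be modest.

4. If a pool remains, I will search cyclase pseudogenes for intact catalytic domains beyond the stop or frameshift, and for nearby start codons. Restart or readthrough could yield working enzyme.

5. I will express each candidate through to its intact ortholog's stop codon, tagging both ends to see fragments. I will compare c-di-GMP against empty vector and a construct without the catalytic domain.

6. Since overexpression shows only capability, I will delete the positives from our deletion strain and compare each with its immediate parent.

7. I will cross-check with a riboswitch reporter across times and conditions, including the staining plates.

If empty-vector cells stain while both assays detect nothing, I can justify the screen, stating the limits. If they hold a pool, their staining is no evidence of independence, and the screen should wait.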